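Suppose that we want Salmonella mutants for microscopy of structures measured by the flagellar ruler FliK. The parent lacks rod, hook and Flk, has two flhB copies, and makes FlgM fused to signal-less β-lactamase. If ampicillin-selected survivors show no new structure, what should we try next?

The selection records an endpoint without its history. When one path is closed, another can produce the same signal and be mistaken for it. Thus a fragment of the protein Alix still captures its partner Gag after one contact breaks, because a second holds.

Here, masking common flhB mutants enriches rarer ways into the periplasm, so better microscopy could mean hunting for something never built.

About half the survivors can be secY (prl) mutants, exporting unchanged reporter through Sec. Flagellar survivors can have partly defective pores, which probably slow FliK enough to trigger the switch without any structure. Delete fliP in each isolate, and examine secY if resistance remains. Otherwise, sequence the original isolate's fliQ, fliP and fliR before further imaging, even if its resistance requires FliK.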